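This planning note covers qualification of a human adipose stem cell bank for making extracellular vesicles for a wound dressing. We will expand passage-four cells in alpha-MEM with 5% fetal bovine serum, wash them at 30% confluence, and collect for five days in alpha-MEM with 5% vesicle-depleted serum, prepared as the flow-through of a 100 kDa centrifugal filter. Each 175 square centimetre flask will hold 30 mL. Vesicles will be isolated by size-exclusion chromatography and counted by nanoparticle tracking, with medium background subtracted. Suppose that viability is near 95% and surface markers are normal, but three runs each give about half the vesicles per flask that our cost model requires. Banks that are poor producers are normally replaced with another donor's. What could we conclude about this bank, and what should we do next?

Your three runs would show a reproducible shortfall in this process. Whether the bank is responsible depends on what else sets yield per flask: cell number, release per cell and recovery.

Death or loss of identity is unlikely given your viability and markers. Column losses could lower the count, but would affect a replacement donor too. Medium particles are subtracted, and residual serum vesicles would tend to inflate the yield.

The collection medium is harder to dismiss. A 100 kDa filter retains much more than vesicles, including lipoproteins, large proteins, carrier-bound growth factors and, in practice, much of the albumin. Your 5% flow-through may therefore behave almost like serum-free medium. You introduce it at 30% confluence, so a good harvest relies on cells continuing to multiply. If they stall at 30% when they would otherwise average 60% over the collection, you would get 30/60, or half, the yield with normal secretion per cell. Those figures are illustrative, but quiescent cells can remain 95% viable and keep their markers, and all three runs would share the problem.

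You therefore cannot yet call this bank a poor producer, and I would keep it while you run one comparison. Split one expansion between your present medium and medium containing the same serum lot depleted by extended ultracentrifugation, which leaves more of its growth support intact. Count cells at the switch and at harvest, and report vesicles both per flask and per average cell number. Give each medium its own cell-free blank, incubated and purified identically, because ultracentrifuged serum carries more residual particles that could mimic an improvement.

If growth and yield recover, change the medium and retain the bank. If the cells grow well but still fall short, testing another donor is justified. I think restricted growth in the filtrate is likely, though I am only moderately confident that correcting it will close the whole gap.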